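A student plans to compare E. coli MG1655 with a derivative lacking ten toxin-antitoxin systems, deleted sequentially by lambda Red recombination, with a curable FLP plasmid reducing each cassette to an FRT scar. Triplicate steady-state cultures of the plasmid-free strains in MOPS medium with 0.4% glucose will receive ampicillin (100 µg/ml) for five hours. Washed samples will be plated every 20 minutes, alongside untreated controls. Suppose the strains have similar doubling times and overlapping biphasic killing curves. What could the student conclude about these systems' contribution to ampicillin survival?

A biphasic killing curve separates two populations. The steep first phase reflects the death of ordinary growing cells, and the slow second phase reflects persisters that survive ampicillin for much longer. If the ten toxin-antitoxin systems were a major source of persisters, the deletion strain should fall further before its curve flattens. If they helped persisters stay alive, its tail should decline faster. Overlapping curves show neither change.

The comparison is a fair one for this question. Ampicillin killing depends strongly on growth rate, and the doubling times are similar. Steady-state growth also minimises the carryover of dormant stationary-phase cells, which could otherwise dominate both tails.

One might wonder about the ten FRT scars, since FLP can recombine sites at different loci and invert or delete the DNA between them. However, FLP has been cured, so it cannot drive further rearrangement during the assay. Deletions between distant scars would generally remove essential genes and be lethal. An inversion could have survived construction, but to mislead here it would have to raise survival by just enough to cancel a real persistence defect, while leaving both growth and the initial killing rate unchanged. That is an unlikely coincidence. A rearrangement would be a much more serious alternative explanation if the strains had differed.

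The student can therefore conclude that these ten systems, taken together, make no detectable contribution to ampicillin survival during steady-state growth in MOPS glucose. A difference smaller than the scatter among triplicates could be missed, and other growth conditions were not tested. Under these conditions, E. coli forms persisters at about the normal frequency without the ten systems, and those persisters survive the five-hour treatment about as well as wild-type ones.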